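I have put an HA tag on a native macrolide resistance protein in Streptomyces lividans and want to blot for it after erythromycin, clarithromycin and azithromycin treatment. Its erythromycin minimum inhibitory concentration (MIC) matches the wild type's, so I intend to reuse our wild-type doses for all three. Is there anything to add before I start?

Measure MICs for wild type, tagged strain and knockout in parallel on all three macrolides. Your erythromycin match does not cover the others, since tagging can spare one drug yet lower resistance to its analogue eightfold. Your usual doses might therefore halt growth.

Divide the tagged MIC by the knockout's for each drug. If ample protection remains throughout, the strain can report expression despite falling short of wild type. If it approaches the knockout, redesign the tag. Scale doses to the tagged strain's MICs, and compare later mutants against that strain.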